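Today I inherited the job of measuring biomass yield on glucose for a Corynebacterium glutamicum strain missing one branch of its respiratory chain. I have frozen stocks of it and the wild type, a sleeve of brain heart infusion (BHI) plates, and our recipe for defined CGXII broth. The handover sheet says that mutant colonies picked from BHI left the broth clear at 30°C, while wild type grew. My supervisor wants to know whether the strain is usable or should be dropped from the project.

Before I recommend dropping it, I need to know what those clear flasks tested. The cells lost their rich nutrients and their solid surface in a single move. I can't yet tell an inability to grow in CGXII from an inability to make that jump.

I remember that Bordetella bronchiseptica left with just the Cta1 oxidase won't start in Stainer-Scholte broth from blood plates, yet behaves much like wild type after a round on Stainer-Scholte agar. No suppressor is known to account for it, and the cause is unresolved. One qualitative example in another species is thin support, but checking costs me only some plates and about a week.

First, I'll pour CGXII with about 1.5% agar. Matching the broth matters most, so the glucose, biotin, trace elements and protocatechuate all stay the same.

Second, I'll revive both stocks on BHI at 30°C, staggering them if the mutant is slow. I'll restreak typical colonies once on CGXII agar and look every day until they are pickable. Wild type gets the same treatment, or I would be confusing genotype with history.

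Third, I'll have fresh BHI colonies ready on the same day and inoculate broth from both agars at one starting density. Two strains, two routes and three independent cultures make twelve flasks.

Fourth, I'll take OD600 readings and viable counts, since dead cells still scatter light. I'll count on CGXII agar if possible and give small colonies extra time.

If the mutant fails from both plates while wild type grows, I'll report a probable real defect in this broth. If it grows only from CGXII agar, I'll suspect the previous medium and sequence that culture against the frozen mutant to check for a suppressor.

Provided that comes back clean, the strain stays. I'll then measure yields from at least three starters per strain, each raised from a single CGXII colony and diluted to an OD600 of 0.1, and add the extra plate to the handover sheet.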